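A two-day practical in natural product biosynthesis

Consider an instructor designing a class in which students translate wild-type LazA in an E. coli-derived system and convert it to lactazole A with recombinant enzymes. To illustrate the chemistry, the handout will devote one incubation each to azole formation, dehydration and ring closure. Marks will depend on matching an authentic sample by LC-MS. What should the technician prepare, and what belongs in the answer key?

The handout needs changing first, because students who follow it perfectly will mainly make Dha4-lactazole. This compound is dehydrated at Ser4, a residue left intact in the natural product. Merging the last two incubations also fails, giving Ser10-lactazole with one dehydration too few. The class obtains lactazole A, with under 1% of these relatives, by introducing every enzyme at the same moment.

The technician should supply 12.5 µL aliquots of a single reagent. Its Laz proteins are B, C and F, each at 2 µM, and D and E, each at 1 µM. It also holds 10 µM Streptomyces tRNA-Glu, 1 µM of the corresponding synthetase, 5 mM ATP, 1 mM DTT, 10 mM MgCl2 and 50 mM Tris, pH 8.0. Students add 2.5 µL of their translation and analyze it after about 16 hours at 25 °C.

Teach the three transformations on paper. In the key, award full marks for a doubly charged ion at m/z 701.20 with the reference's retention time and fragments, and essentially flat traces at 692.20 and 710.20.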